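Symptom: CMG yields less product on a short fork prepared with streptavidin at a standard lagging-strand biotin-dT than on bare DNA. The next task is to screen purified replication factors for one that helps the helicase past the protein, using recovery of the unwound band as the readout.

Screens normally score any recovery as improved bypass, but here a loading factor could score too. A roadblock installed before CMG can cut unwinding about twofold, probably by hampering helicase binding.

Rebuild the baseline in this sequence: CMG with ATPγS, then roadblock, then ATP with free biotin. If the deficit disappears, this endpoint offers no bypass defect to rescue.

Use traptavidin or a PEG4 tether, because duplex biotin-dT sheds streptavidin even though single strands keep it. Confirm that the intact fork holds its protein through an enzyme-free biotin chase.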